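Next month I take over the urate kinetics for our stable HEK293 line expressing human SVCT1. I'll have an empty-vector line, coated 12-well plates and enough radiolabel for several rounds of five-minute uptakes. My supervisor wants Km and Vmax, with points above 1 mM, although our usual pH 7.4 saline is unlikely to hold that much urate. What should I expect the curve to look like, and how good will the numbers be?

In our usual saline I should expect something close to a straight line, ending where solubility gives out. Adding more solid would only make my nominal concentrations wrong.

Going to pH 10 would dissolve enough. My instinct is to object that urate becomes a dianion and the cells will suffer, but that would throw away a usable assay. In HEK293 cells, human SVCT1 can bring in tracer about as quickly at pH 10 as at 7.4 during a five-minute exposure. Why it can is unresolved, and I won't assume it lasts through longer incubations.

My first plate or two will therefore decide the buffer. Both lines get 10 µM labelled urate for five minutes at each pH. I must balance sodium, remembering the sodium hydroxide used for adjustment, and subtract the vector line separately for each condition. I'll measure the pH afterwards and check attachment and dye exclusion. I expect similar net rates, but I want to see them.

Next comes the series, in Krebs–Ringer with 20 mM CAPS at pH 10, topping out at 1.5 mM urate. I'll sample at one, three and five minutes at low and high doses to make sure uptake is linear. Then I'll take five-minute rates across the range, remove the vector background, and fit v = Vmax × S/(Km + S).

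I should warn my supervisor that there will be a bend but no plateau. The highest point reaches only about half of Vmax, so both numbers will be imprecise.

If she wants to discuss affinity in the body, I'll add a comparison of the two buffers at around 500 µM. Tracer agreement speaks only to Vmax/Km, and disagreement at the higher dose would tell me that the alkaline Km isn't a physiological one.

With maintained tracer uptake and intact cells, I'll deliver constants marked as measured at pH 10. Without both, I'll deliver pH 7.4 clearance, rate divided by concentration, over the range that dissolves.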